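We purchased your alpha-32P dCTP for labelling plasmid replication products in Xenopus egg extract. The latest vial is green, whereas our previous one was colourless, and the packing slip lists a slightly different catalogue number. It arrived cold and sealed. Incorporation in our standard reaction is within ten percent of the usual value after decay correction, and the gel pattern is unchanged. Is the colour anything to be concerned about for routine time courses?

No, the colour is very unlikely to be a concern, and you can carry on with your time courses. Radiolabelled nucleotides are commonly sold both as colourless solutions and in stabilised formulations containing a dye that makes small volumes easier to see. That would fit the different catalogue number, although I can't confirm your particular product without its data sheet. Incorporation within ten percent and an unchanged gel pattern are good evidence that it suits your extract.

Do check the sheet for storage temperature, since dyed formulations can often be kept at 4 °C, and for the concentration, specific activity and reference date used in your calculations. Use one vial for any set of time courses you want to compare closely, and note the catalogue number for reordering.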